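A Southern blot is meant to confirm, from DNA fragment sizes, that a mutant mouse gene has replaced the normal one. Yet both blotting and sequencing can miss a normal copy retained in a large duplication, because the other chromosome already contributes normal signal. Copy number must be measured.

Optical coherence tomography maps the back of the eye, but conventionally detects only one polarization of light. Collagen changes polarization, so sound tissue can appear as a gap on successive slices. As with the mouse, the checks concur because they have the same blind spot.

Consider a worked case.

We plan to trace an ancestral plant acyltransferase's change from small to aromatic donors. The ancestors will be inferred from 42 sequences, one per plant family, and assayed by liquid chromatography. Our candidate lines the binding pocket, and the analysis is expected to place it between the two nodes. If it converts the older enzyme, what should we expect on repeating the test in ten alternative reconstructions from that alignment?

These repeats vary the details while holding the underlying evidence fixed, so they cannot uncover what that evidence omits. The ten reconstructions correspond to the slices, and the enzyme assay to the blot, which reads the same under two different histories. Expect the substitution probably to work again, whether or not it is correctly dated. With one sequence per family, independent gains within families can be merged and pushed back to their ancestor.

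Even robust phenotypes therefore leave open whether the substitution occurred on this branch. No better assay can settle that, since the missing evidence lies in unsampled descendants. Sample within each family, including early-branching species and transcriptomes, and add close outgroups. Re-estimate the tree and ancestors, examine the site's posterior probabilities at both nodes, and count origins. Test the revised candidates in the revised older enzyme. Until placement and effect both hold, write that the substitution is sufficient in the reconstructed background and that its timing depends on current sampling.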